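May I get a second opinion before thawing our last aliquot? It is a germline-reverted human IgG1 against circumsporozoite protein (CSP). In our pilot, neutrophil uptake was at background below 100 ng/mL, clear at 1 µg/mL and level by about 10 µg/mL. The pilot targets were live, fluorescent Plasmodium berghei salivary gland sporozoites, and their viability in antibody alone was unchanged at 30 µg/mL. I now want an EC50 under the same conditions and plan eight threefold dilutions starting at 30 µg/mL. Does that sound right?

Your pilot was done on live sporozoites, so it already tells you where this antibody works on the target you care about. Your series is appropriate.

I would push the doses much lower if those numbers came from a potent antibody tested on CSP-coated beads. Beads can badly underestimate activity against parasites, which may be engulfed at only a few ng/mL. You are making no such change of target, and centering your series there would waste most of the wells on baseline.

Run the eight points from 30 µg/mL down to about 14 ng/mL in replicate. That covers both the baseline and the plateau you observed. Match the pilot's volume, parasite count, salivary gland source, neutrophil ratio and timing. Include no-antibody and isotype controls, and repeat the top-dose viability check on the new parasite batch. Fit a four-parameter logistic curve to uptake against log concentration, then report the EC50 with its confidence interval. If the aliquot allows, repeat with other neutrophil donors to see how much the estimate varies.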